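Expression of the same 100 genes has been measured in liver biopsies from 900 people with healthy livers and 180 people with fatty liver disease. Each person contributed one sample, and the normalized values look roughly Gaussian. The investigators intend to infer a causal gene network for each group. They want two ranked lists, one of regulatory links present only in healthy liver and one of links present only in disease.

Bootstrap both groups at full size to find healthy-only edges, and subsample the healthy group to 180 only when seeking disease-only edges.

To derive this, regard each biopsy as a noisy draw from its group's network. An edge is detected when its signal stands out from sampling noise, which shrinks as biopsies accumulate. A weak shared edge may therefore appear with 900 samples and vanish with 180, so comparing two single graphs misleads.

Let f be the fraction of resampled graphs containing an edge. For a true healthy-only edge, the disease frequency is near zero, so the difference in f is essentially the healthy detection rate. Downsampling cuts that rate. It also suppresses false differences, but across a network the lost signal usually matters more.

For a disease-only edge, the signal comes from the 180 patients, and the healthy frequency is merely subtracted. Downsampling tends to shrink that deduction while leaving the signal intact, so the area under the ROC curve (AUROC) generally holds or improves.

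The procedure follows:

1. Repeatedly draw 180 disease samples with replacement, fitting a graph each time, to get fS.
2. Do likewise with 900 healthy samples, with replacement, to get fL,boot.
3. Do likewise with 180 healthy samples, without replacement, to get fL,sub.
4. Rank healthy-only edges by fL,boot − fS and disease-only edges by fS − fL,sub.
5. Simulate network pairs with these sample sizes and plausible densities, effects and distributions. Compute AUROC and precision-recall area in each direction, for adjacencies and oriented edges. Use the results to select an algorithm, such as PC or FGES, and a cutoff, such as the one maximizing F1.

If precision is paramount, also try fS − fL,boot for the disease list. These scores are heuristic, and weak shared edges can still rank as healthy-only. Support comes mainly from sparse linear Gaussian networks, and hidden confounding is untested.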